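A DNA microscopist would naturally assume that if the nuclease inhibitor mirin brings back missing reversed replication forks, the nuclease must have been destroying them. But mirin also affects a competing way of restarting replication, and may steer more forks into reversal. The rescue can therefore overstate destruction.

A physiologist might likewise attribute a mouse's whole kidney response to the salt-inducible kinases that a drug inhibits. Yet one such drug also raises parathyroid hormone, which probably adds its own stimulation of kidney gene enhancers.

The mechanisms differ, but each treatment touches a connected process, whose effect is then booked to the intended target.

Exercise.

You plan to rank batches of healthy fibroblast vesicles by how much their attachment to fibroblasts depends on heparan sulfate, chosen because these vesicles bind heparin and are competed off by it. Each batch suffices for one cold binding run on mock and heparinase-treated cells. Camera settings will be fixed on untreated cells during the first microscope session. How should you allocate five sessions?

Solution. The schedule inherits an expectation from a blocker, namely that untreated cells will be brightest. Like mirin and the kinase drug, heparin may do a second job, perhaps occupying other partners or aggregating vesicles. If digestion actually increases binding, the images could saturate, compressing the ranking after the batches have been spent.

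Such an increase can happen, because heparan sulfate can be a barrier even to heparin-sensitive vesicles. Stripping it from fibroblasts can give about 2.5 times control binding, and stripping their vesicles about twice. Not every laboratory sees this, so give the first session to a pilot with spare vesicles. Digest cells for an hour at 37°C with heparinases I and III (1.2 and 0.6 milliunits/mL), and stain to confirm removal. Choose settings on those cells that cover 0.1 to 5 times control linearly, then use the remaining four sessions for paired comparisons.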